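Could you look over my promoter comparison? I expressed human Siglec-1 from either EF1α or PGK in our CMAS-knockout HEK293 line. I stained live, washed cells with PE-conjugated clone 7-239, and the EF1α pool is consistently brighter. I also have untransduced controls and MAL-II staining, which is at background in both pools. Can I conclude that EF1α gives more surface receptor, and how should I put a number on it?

Yes, the ordinary comparison of fluorescence is appropriate here.

Clone 7-239 can mislead when samples differ in sialylation. Sialic acids on a cell bind that cell's Siglec-1 and reduce the antibody's access, so a brighter sample may simply be less masked. In that setting, you would compare neuraminidase-treated and buffer-treated cells and rely on clone 7D2 for approximate abundance.

Both of your pools, however, lack CMAS. That enzyme makes CMP-sialic acid, the donor needed to sialylate glycans, and your MAL-II result agrees with its loss. Neither pool has the surface ligands that cause masking, so you need neither a digestion nor a second clone.

1. Grow both pools to similar density and harvest them with the same gentle method, so that handling does not create a difference.
2. Titrate 7-239 on the brighter pool and choose a concentration on the plateau.
3. Stain equal numbers of cells from both pools and the untransduced control. Keep them cold, and match the volume, time, antibody lot and washes.
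4. Acquire all samples at the same settings, making sure that the brightest cells remain within the detector's linear range.
5. Gate on live single cells and inspect the histograms. If either pool has a distinct negative population, report the percentage positive and compare the expressing cells separately.
6. Calculate relative surface expression as (EF1α median − untransduced median) / (PGK median − untransduced median).
7. Repeat with independently made pools and report the ratio with its spread. Match vector copy number if you want to attribute the difference to the promoter itself.

A ratio reproducibly above one means that the EF1α cells carry more surface Siglec-1. Report it as relative expression, since a count of molecules per cell would require calibration.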